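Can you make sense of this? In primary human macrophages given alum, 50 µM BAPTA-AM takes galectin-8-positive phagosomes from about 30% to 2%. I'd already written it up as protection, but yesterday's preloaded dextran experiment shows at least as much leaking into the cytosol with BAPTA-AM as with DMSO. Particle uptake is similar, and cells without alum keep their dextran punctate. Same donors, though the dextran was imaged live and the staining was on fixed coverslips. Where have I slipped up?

Probably only in calling it protection. BAPTA-AM can block galectin-8 recruitment to damaged phagosomes, and your dextran says yours still leak. Your controls argue against reduced uptake or leakage from BAPTA-AM alone, provided the alum-free cells also received it.

I'd consider three explanations, in this order:

- Most likely, the membranes rupture while galectin-8 recruitment fails. Its glycan binding doesn't require calcium, but its recruitment to bacterially damaged phagosomes appears to need local calcium leakage, and alum may be similar. Galectin-3 recruitment survives chelation, so its arrival without galectin-8 would point here.
- The lesions may pass dextran but be too small for galectin-8, perhaps persisting because chelation impairs repair. Compare 10 and 70 kDa dextrans carrying pH-insensitive dyes. Escape of only the smaller one would support this.
- Fixed staining may miss transient or weakly retained galectin-8. Match buffers and timing, fix a time course in 4% paraformaldehyde, and compare saponin with Triton.

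Start by imaging both dextrans live, then fix that same dish and stain for both galectins, scoring each independently. Judge damage by dextran and galectin-3, remembering that galectin-3 can miss small lesions. Before attributing the effect to calcium, titrate BAPTA-AM from 5 to 50 µM and compare equimolar EGTA-AM, since your dose is high. EGTA binds more slowly, so galectin-8 surviving it would fit a fast, local signal, without excluding an off-target BAPTA effect.

For now, write that BAPTA-AM reduces galectin-8-positive phagosomes without reducing dextran leakage. That could prove the more interesting result.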